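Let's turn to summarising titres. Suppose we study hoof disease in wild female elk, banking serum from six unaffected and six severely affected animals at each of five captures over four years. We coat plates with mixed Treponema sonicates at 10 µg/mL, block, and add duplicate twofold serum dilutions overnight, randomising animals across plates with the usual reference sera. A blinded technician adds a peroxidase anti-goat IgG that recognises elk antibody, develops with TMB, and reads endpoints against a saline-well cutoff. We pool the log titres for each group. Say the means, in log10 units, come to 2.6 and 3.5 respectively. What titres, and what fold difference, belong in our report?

We averaged logarithms, so transforming back gives us geometric means. For the unaffected elk, 10 to the power 2.6 is about 398, and for the severely affected elk, 10 to the power 3.5 is about 3,162. Subtracting the logs gives 0.9, and 10 to that power is 7.9, or about three twofold dilution steps. It is fine that the means fall between the dilutions we actually plated.

Before writing that down, let's ask whether pooling four years of captures could have created the gap. Season, exposure and freezer time might all move titres between sessions. But each capture contributes six animals to each group, so a shift shared within a session moves both log means equally and cancels when we subtract. To create a false gap that way, we would need affected animals concentrated in the high-titre sessions, which our design excludes. Randomising across plates likewise keeps plate differences from lining up with disease. The ratio could vary between captures, but our pooled figure would still be its geometric average.

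We might also wonder about the anti-goat conjugate and saline cutoff. The conjugate may bind elk IgG less efficiently than goat IgG, and saline wells don't capture nonspecific serum binding, so the absolute endpoints belong to this assay. Both groups are measured the same way, though, and background would have to differ severalfold between them to explain our gap. Nothing here suggests that it does.

So we report geometric mean endpoint titres of about 1:400 in unaffected elk and 1:3,200 in severely affected elk, from 30 sera per group, with titres about eightfold higher in the affected group. We calculate confidence intervals from the individual log titres, allowing for capture and any recaptured animals, and transform them back. We describe the result as an association between severe hoof disease and IgG reactive with the mixed Treponema antigens.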